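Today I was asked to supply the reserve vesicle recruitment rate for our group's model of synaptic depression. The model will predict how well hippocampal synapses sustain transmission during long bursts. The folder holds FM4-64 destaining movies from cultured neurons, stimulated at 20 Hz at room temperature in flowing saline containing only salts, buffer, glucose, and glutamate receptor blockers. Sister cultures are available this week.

I cannot give the model these decay constants yet. Even under flow, FM4-64 can stay on fused membrane until retrieval. Roughly, k(observed) = f × k(true), where f is the fraction of dye lost per fusion. Losing half would halve my recruitment estimate and exaggerate the predicted depression.

I will record again with 1 mM Captisol, a dye scavenger, present from the wash through the entire train. Since labs disagree about this effect, I will supply a rate only once quicker-dissociating FM2-10, also with Captisol, destains no faster in our cultures.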